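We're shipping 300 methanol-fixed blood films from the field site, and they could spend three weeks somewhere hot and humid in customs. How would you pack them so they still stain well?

Pack them bone dry and airtight, since moisture is the main threat. Dry the films thoroughly, load them into slotted boxes with tissue to stop rattling, and heat-seal each box in a foil barrier bag. Allow about 50 g of fresh silica gel sachets per 100 slides, plus a humidity card. Double freezer bags inside a gasketed container also work.

Cushion the boxes in an insulated carton, skipping ice packs, which thaw and cause condensation. On arrival, let them reach room temperature before opening.

Heat can still make films stain too blue, so test a few in 3% Giemsa at pH 7.2 for 45 minutes, trying pH 6.8 if needed. If Giemsa is all you need, staining before shipping is safest. Keep any unfixed thick films back for staining on site.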